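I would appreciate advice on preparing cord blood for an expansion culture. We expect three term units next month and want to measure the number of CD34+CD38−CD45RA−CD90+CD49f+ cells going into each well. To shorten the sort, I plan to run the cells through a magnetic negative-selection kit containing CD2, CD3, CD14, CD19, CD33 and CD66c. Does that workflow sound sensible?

Check two of those antibodies before committing a unit. CD33 and CD66c are broadly expressed on CD34+ cells from second-trimester human fetal liver, where depleting with either targets much of the population, possibly with stem cells in it. That does not establish the loss in cord blood, but it is a good reason to look.

Reserve an undepleted aliquot, block Fc receptors, and stain with your stem cell panel, a viability dye, and titrated CD33 and CD66c on separate detectors. Match the kit's clones if you can. Draw the boundaries from fluorescence-minus-one controls on the cord cells themselves.

Among live singlets with your target phenotype, count the fraction positive for each marker and the fraction positive for at least one. That last figure is the share the kit would target. Should it be negligible, repeat the stain on a second unit and check stem cell recovery from a small trial column.

Until the kit passes those checks, enrich by positive CD34 selection and sort on your stem cell markers.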